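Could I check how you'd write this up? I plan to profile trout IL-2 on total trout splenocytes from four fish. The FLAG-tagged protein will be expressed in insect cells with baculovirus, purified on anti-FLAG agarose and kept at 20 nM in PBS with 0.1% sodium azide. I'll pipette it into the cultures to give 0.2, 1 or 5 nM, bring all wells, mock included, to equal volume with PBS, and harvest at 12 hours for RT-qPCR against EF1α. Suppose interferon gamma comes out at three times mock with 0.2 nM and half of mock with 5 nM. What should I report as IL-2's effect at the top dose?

The first thing I'd work out is what goes into the wells along with the IL-2. Reaching 5 nM from a 20 nM stock makes the stock a quarter of the culture volume. Since 0.1% sodium azide is about 15 mM, the top dose carries about 3.8 mM azide, compared with 0.77 mM at 1 nM and 0.15 mM at 0.2 nM. Topping up with PBS matches the dilution of the medium, but leaves the mock with no azide.

Azide inhibits cytochrome c oxidase, and several millimolar for 12 hours is ample to impair respiration and lymphocyte activation, and possibly survival. That could easily turn a threefold induction into half of mock. Normalising to EF1α won't rescue it, because an inducible cytokine transcript and an abundant housekeeping transcript needn't fall together. IL-2 could have a bell-shaped dose response, but here its dose and the inhibitor's rise in lockstep.

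Insect cell or baculovirus material surviving purification could also alter expression. After affinity purification it should be a minor component, though, and it would more likely induce immune genes than suppress them. It has some bearing on the low-dose rise, but is a much weaker explanation for the fall.

I wouldn't report any IL-2 effect at 5 nM from this design. The halving most likely reflects azide, and IL-2 itself may well be stimulatory at that dose. The threefold rise at 0.2 nM is more credible, although its size is provisional. Before running this, desalt or dialyse the protein into azide-free PBS, recheck its concentration, and use an identically processed mock purification as the control. Check viability and raw EF1α Ct values at harvest. If you already have the data, describe the top dose as confounded by 0.025% azide, and test that concentration alone and with 0.2 nM IL-2.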